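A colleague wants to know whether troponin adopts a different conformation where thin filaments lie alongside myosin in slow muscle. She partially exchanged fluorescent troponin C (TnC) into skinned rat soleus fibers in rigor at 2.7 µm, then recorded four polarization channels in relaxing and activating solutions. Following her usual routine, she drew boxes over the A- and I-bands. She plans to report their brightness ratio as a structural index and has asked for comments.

Base the structural comparison on intensity-normalized orientation, and use brightness to estimate how much probe each band received. Subunits exchanged in rigor tend to enter outside filament overlap, probably because the lattice is less crowded there. TnC therefore favors the I-band, just as myosin regulatory light chain favors the exposed P-zone. The proposed ratio could differ from one even if every troponin had the same conformation.

This expectation comes from rabbit psoas, and findings differ among labs, so she should check it in soleus as part of the analysis.

1. Map overlap as it was during exchange. It starts at 1.35 µm minus the soleus thin-filament length from the M-line and ends at the thick-filament tip, about 0.8 µm out.
2. Image small beads to obtain the point spread function (PSF). Blur carries light across band edges, so boxes mix the two signals.
3. Fit total intensity with a PSF-convolved model giving the overlap region and I-band their own densities, ρ. Begin with 10% nonspecific binding. Compare this with evenly labeled thin filaments to see whether there is a bias and how large it is.
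4. Convert the four channels to P2 = (3⟨cos²θ⟩ − 1)/2, with θ measured between the probe and the filament axis.
5. Fit each region using observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ denotes convolution. This accounts for a bright band contributing more to its neighbor's signal.
6. Repeat with uniform density. Little change is expected, but that needs confirming.
7. Check that relaxed P2 is flat despite any uneven brightness, and that the sarcomere average agrees with a whole-fiber reading.

A regional P2 difference that appears on activation and survives these checks would support her structural claim.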